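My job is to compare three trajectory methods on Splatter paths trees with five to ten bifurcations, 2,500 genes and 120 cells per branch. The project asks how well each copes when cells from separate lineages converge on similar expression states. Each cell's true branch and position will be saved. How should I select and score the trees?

These are crowded trees from a generator that never forces its parts to stay apart. In Splatter, unrelated segments meet more often as bifurcations are added, and some methods lose far more accuracy than others. That misleads when the loss is read as an inability to handle many branches, because the meetings are then an unwanted second variable.

But convergence is our subject. A method that confuses two lineages where they approach each other is showing exactly the weakness we want to measure, and discarding those trees would discard the test.

So I'll keep them all and score against the saved labels as usual. Branch assignment gets normalized mutual information. Ordering along the longest true trajectory gets gamma, which is concordant minus discordant cell pairs, divided by their sum. I'll report both as performance on trees that include convergent states.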